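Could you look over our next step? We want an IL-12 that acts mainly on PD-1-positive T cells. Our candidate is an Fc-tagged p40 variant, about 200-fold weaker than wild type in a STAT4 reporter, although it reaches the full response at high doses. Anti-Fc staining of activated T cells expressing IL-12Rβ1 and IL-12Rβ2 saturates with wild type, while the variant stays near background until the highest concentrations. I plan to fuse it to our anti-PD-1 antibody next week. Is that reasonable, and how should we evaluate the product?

Yes, build the fusion. A weakened cytokine is a poor prospect for targeting when it still attaches well to cells through its own receptor, because an antibody then supplies an anchor it already has. Your T-cell staining rules that out. The variant has lost binding to cells with both chains and can still signal, so you have no reason to reopen the selection.

Evaluate it in the ordinary way.

1. Make the anti-PD-1 fusion and an irrelevant-antibody fusion with the same linker, Fc and number of cytokines per molecule. Any difference between them can then be assigned to targeting.
2. Titrate both on PD-1-positive and PD-1-negative reporters, with wild-type IL-12 alongside. Make the series wide enough to cover the wild-type curve and the much weaker untargeted curve.
3. Divide the control fusion's EC50 by the targeted fusion's EC50. This is the rescue, and you are looking for a value well above one on positive cells and near one on negative cells. It has to be measured, since a 200-fold loss does not promise a 200-fold recovery.
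4. Add increasing amounts of free anti-PD-1 that competes for the same epitope. The advantage should shrink as the anchor sites fill.
5. Mix dye-labeled PD-1-positive activated T cells with an equal number of unlabeled PD-1-knockout ones. Treat for 30 minutes and stain for phospho-STAT4. If the fusion acts on the cell it binds, only the labeled cells will respond more than they do to the control fusion.
6. Use calibration beads and saturating antibodies to count PD-1 and IL-12 receptors on the reporters and on tumor-infiltrating T cells. Engineered lines can overexpress both, so confirm that the ratios are similar before relying on the size of the effect.

You can start cloning on schedule.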